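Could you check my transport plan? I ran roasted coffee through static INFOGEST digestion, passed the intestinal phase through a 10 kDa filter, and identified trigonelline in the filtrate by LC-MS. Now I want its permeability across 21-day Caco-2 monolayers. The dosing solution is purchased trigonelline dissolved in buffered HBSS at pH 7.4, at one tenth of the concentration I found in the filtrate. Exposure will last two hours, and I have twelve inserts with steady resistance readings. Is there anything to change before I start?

You can go ahead as planned. I would worry if the filtrate itself were going onto the cells. A 10 kDa digest filtrate can loosen the barrier at 1:10 while MTT viability looks normal, and a 3 kDa filter is then the better starting point. Laboratories differ on this, so check it with resistance readings if you ever dose a digest.

Your cells, however, will receive a purchased compound in buffer. The digest only told you which compound and concentration to use, so none of its components can reach the monolayer.

Wash and equilibrate the inserts, then record transepithelial electrical resistance. Add the dose apically, keeping some inserts as buffer-only controls. Sample the basolateral side at several times over the two hours, correcting for the volume you replace, and read resistance again at the end. Calculate apparent permeability as Papp = (dQ/dt) / (A × C0), where dQ/dt is the amount crossing per second, A is the insert area, and C0 is the starting donor concentration. Check recovery from both compartments as usual.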